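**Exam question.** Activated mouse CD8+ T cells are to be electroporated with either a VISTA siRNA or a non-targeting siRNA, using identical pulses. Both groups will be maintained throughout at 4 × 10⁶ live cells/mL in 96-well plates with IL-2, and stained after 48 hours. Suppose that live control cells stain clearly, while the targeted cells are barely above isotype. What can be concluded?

**Model answer.** Electroporation stress is the obvious objection, but both groups receive the same pulses. A subtler issue is the interval between treatment and measurement, when culture conditions can alter a marker and imitate the treatment. In these cells, reseeding below about 3 × 10⁶/mL removes surface VISTA within a day, by an unknown mechanism. A sparsely replated group could therefore pass for a successful knockdown.

That requires a dilute culture, and neither group ever experiences one. Both stay at 4 × 10⁶ live cells/mL, dense enough for VISTA to persist beyond the 48 hours needed, as the clear control staining would bear out. The ordinary reading stands: the siRNA has reduced surface VISTA.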